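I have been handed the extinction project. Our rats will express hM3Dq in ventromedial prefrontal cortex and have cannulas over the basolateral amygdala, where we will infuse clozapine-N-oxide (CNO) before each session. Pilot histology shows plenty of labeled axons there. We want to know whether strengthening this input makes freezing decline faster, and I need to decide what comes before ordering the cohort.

I could be weakening this input. Although hM3Dq excites cell bodies, at these terminals I should provisionally expect it to cut evoked transmission by about a third. The evidence is thin and labs disagree, so I will measure the direction myself. I will co-express channelrhodopsin, cut amygdala slices without prefrontal cell bodies, and record light-evoked excitatory currents before and during 10 μM CNO, alongside channelrhodopsin-only controls. The percentage change is 100 × (CNO − baseline)/baseline. I will order the activation cohort only if currents reliably grow while controls stay flat.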